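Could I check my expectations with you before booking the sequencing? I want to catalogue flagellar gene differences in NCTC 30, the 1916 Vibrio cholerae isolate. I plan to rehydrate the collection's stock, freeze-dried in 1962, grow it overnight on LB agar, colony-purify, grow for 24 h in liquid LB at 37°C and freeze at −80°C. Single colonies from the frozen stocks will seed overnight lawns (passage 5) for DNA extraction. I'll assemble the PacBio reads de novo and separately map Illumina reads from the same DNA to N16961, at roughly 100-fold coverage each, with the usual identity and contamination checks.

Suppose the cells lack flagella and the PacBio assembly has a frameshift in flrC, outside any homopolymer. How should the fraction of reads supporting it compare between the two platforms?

I'll follow the flrC allele from the ampoule. The stock could be mixed, and revival samples only its survivors. Colony purification then keeps one lineage and leaves the rest behind, and picking single colonies after freezing narrows it again.

Could the frameshift arise during this handling? To give a substantial mixture, it would have to appear in the first divisions of the final colony or spread remarkably fast in an overnight lawn. Both are unlikely. An earlier mutant could be fixed by colony picking, but a few passages give it little chance to become common enough to pick. Even then, both platforms would see it throughout the sample, so its date of origin doesn't affect your comparison.

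Next comes extraction, after which both libraries draw on the same DNA. Shearing, size selection and amplification have no appreciable reason to favour either side of a small indel. At the reading stage, raw PacBio reads are prone to indel errors, but a false consensus at 100-fold coverage outside a homopolymer is improbable. Illumina reads should map well to this conserved gene, although a few ending near the indel may be clipped.

I therefore expect the platforms to agree, with essentially all informative reads supporting the frameshift. Illumina should be close to 100%, and raw PacBio subreads should show a large majority, somewhat lower through read and alignment errors. That establishes the mutation in the sequenced clone, and I'd book the sequencing as planned.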